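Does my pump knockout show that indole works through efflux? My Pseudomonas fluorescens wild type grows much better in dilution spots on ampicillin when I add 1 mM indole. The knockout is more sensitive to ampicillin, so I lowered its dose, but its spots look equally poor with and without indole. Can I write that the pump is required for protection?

Spots like yours arise either when protection is lost or when a mutation moves it to another indole concentration. Lowering ampicillin cannot distinguish these. Limited evidence suggests that efflux mutants can need less indole, so test both strains at 0, 0.1, 0.25, 0.5 and 1 mM, with and without their own ampicillin doses, boxing each concentration separately. If nothing protects, try 0.05 mM, 2 mM if tolerated, and nearby ampicillin doses. Reproducibly improved survival anywhere rules out a strict requirement. Claim one, within that range, only if the curve stays flat and complementation restores protection.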